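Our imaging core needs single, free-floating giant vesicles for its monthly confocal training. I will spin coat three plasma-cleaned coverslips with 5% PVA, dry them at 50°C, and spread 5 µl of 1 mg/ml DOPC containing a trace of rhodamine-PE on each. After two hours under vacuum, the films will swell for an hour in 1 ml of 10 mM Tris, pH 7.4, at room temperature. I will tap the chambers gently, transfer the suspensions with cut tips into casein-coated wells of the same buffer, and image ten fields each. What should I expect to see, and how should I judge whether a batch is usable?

Five micrograms of DOPC is about 6 nmol, enough for roughly 13 cm² of bilayer, or four million vesicles of 10 µm diameter at perfect conversion. Only a small share will become giant vesicles and detach. If that is 1%, which is a guess, I will have about 40,000 per millilitre. A field 200 µm across, catching vesicles over 10 µm of depth, samples just 0.4 nl, so I would see about one vesicle every sixty fields. Even a tenfold better yield would leave most fields empty.

That matters because nothing in my plan gathers the vesicles. With the same Tris inside and outside, they have almost no excess density and will stay scattered through the well. I could reject a good preparation while trainees chase the occasional drifting ring. Much more lipid would raise the count, but would also encourage clumps and multilayered vesicles, and longer swelling would do little about the dilution.

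Growth itself worries me less. DOPC is fluid at room temperature, PVA swells readily in dilute buffer, and two hours of vacuum is ample for so little solvent. Some vesicles will stay on the gel, but tapping should release enough, while cut tips and casein should limit rupture.

I will therefore add 200 mM sucrose to the swelling buffer and transfer each suspension into about two volumes of osmotically matched glucose in Tris, allowing 30 to 60 minutes for settling. I expect a mixture of sizes, mostly around 5 to 30 µm, resting unattached just above the casein, with some tubes and nested vesicles. A batch is usable if my ten fields near the bottom contain about ten or more isolated, round vesicles of at least 10 µm, with even rims, dark interiors and enough slight movement to show that they are free.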